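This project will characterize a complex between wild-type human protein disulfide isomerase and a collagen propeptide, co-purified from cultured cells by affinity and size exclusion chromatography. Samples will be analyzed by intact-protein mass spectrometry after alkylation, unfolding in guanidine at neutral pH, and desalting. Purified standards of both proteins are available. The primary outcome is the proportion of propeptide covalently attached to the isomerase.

A denaturing measurement counts only the disulfides that survive unfolding. The isomerase's resolving cysteine can apparently remain buried during N-ethylmaleimide (NEM) treatment, then cleave most of the neighboring linkage as the protein opens. We will therefore report wild-type linkage as a lower bound, even if it is constant across NEM doses and times.

Samples will receive 20 mM NEM for 10 minutes at room temperature. Apparent linkage will be 1 − (free propeptide without reduction ÷ free propeptide after reduction), using calibrated signals summed over alkylation states.

Two comparisons will govern interpretation. The first is the partners' molar ratio after reduction. The second is linkage in resolving-cysteine-to-alanine mutants, made at each active site separately and required to match the wild-type adduct in composition and gel mobility. Wild-type linkage well below association, with a large rise in a mutant, will be read as probable loss during preparation.

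All three values will be reported without correction, because mutants may stabilize transient bonds. The extent of loss in guanidine is not established, and low linkage alone will not be called noncovalent binding.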